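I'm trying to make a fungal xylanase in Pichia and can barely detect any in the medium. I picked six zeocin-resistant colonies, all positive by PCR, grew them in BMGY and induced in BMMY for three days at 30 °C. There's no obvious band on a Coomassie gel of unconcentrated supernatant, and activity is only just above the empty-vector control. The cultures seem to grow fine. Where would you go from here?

I'd first find out where the enzyme is, since a blank Coomassie gel is common with modest expression. Assay supernatant and lysate against empty vector, and run tenfold concentrated medium with and without Endo H, since glycosylation can smear the band. Blot if it's tagged.

- If there's little anywhere, improve induction with baffled flasks filled to 10 to 20% and 0.5 to 1% methanol daily. Then screen a few dozen clones from 500 to 2,000 µg/mL zeocin.
- If it's stuck inside, induce at 20 to 25 °C and compare native and alpha-factor leaders. Also try the Ost1 signal peptide, which drives cotranslational ER entry, with and without the alpha-factor pro region. The best leader varies by protein, so check yield and product size for each.
- If activity peaks early or fragments appear, add 1% casamino acids and harvest sooner.

Also confirm the reading frame, that introns and any duplicate signal peptide were removed, and that your assay detects a commercial xylanase.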